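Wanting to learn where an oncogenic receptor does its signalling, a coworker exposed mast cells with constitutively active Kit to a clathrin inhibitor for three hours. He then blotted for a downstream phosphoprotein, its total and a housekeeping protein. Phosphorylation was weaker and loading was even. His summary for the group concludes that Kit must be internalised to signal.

This conclusion risks mistaking a loss of receptor for a change of address. Clathrin inhibition alone does not park mutant Kit on the membrane. The receptor seems to be rerouted through filipin-sensitive rafts, and the mature form is noticeably degraded in about three hours. An even housekeeping band cannot reveal that.

The repeat needs both uptake routes blocked from the outset, using 50 µM Pitstop 2 with 1 µg/mL filipin for three hours at 37 °C. Vehicle and each agent separately belong in the same run. Above all, he should probe for Kit itself and normalise the mature species, near 160 kDa, to his housekeeping protein. It should fall with Pitstop 2 and stay near the vehicle level with the pair. Parallel staining must also place Kit at the cell boundary.

If both criteria are met, and filipin alone does not explain the weaker phosphorylation, an argument about location becomes reasonable. He should verify the protection in his own line, as the evidence is slim and not every lab sees the same behaviour.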